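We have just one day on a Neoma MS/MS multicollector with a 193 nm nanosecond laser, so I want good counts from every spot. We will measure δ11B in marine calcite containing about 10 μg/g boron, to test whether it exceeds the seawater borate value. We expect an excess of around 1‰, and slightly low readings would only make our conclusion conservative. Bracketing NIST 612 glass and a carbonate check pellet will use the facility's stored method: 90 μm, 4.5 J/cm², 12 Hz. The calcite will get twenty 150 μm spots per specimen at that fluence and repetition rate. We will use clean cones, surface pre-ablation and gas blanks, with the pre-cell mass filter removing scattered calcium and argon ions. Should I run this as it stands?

Pre-ablation, clean cones and gas blanks address contamination and background, while the mass filter addresses the scattered ions that tend to make carbonate δ11B read low. With that negative bias removed, however, there is no reason to assume that remaining errors will be conservative.

The main remaining mismatch is spot size. At equal fluence and repetition rate, a 150 μm spot delivers about 2.8 times as much material as a 90 μm spot, before any difference between calcite and glass. That extra load can change plasma conditions and boron mass bias upstream of the filter, and the different crater geometry may alter downhole fractionation. Since instrumental boron mass bias is of order 100‰, a change of just one part in a hundred could match the expected excess. Its sign is unknown here, so it could create the result or conceal it.

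The pellet would not catch this, because it is measured at 90 μm and could read correctly while every specimen is offset. Averaging twenty spots would not remove the offset either.

The question is then whether the larger spots are needed. Assuming 0.1 μm removed per pulse, a 90 μm spot supplies about 20 ng of calcite, or ten billion boron atoms, per second. Detecting one in ten thousand for 40 seconds gives counting precision near 0.4‰. Even if detector noise and heterogeneity raise the scatter to 1‰, twenty spots give a standard error near 0.22‰, adequate for a 1‰ excess. The larger spot thus buys precision that is probably unnecessary at the price of an unchecked bias.

I would not run it as written. Measure the calcite at the stored 90 μm, 4.5 J/cm² and 12 Hz, keeping twenty spots per specimen, so that the pellet checks the conditions actually used.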